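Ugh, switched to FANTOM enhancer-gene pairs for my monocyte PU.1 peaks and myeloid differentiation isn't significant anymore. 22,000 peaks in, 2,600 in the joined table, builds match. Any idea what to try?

Try keeping the FANTOM links where they exist and assigning the remaining peaks by distance. Your join kept at most 12% of the peaks, which probably cost you the power to detect the term. FANTOM covers only enhancers with detectable CAGE transcription, so it misses many PU.1 sites, and an enhancer-only join drops promoter peaks too.

Assign peaks within 5 kb of a TSS to that gene, apply the FANTOM pairs, then give every remaining peak the gene with the nearest TSS. Keep the original FANTOM boundaries, since padding tends to worsen enrichment results and can hand neighbouring peaks the wrong targets. Deduplicate the genes, and restrict both list and background to monocyte-expressed genes.

For a quick diagnosis, run your old annotation on just the retained peaks. If the term disappears there too, the filtering is responsible. If it survives, check for gene identifiers lost in conversion and for links to genes silent in monocytes, since the pairs come from correlations across many cell types. CSF1R and ITGAM are useful positive controls for the final list.

If you want functional links with better coverage, use monocyte ABC or ENCODE-rE2G predictions, still with the nearest-gene fallback for enrichment. It is also worth running all 22,000 peaks through ChIP-Enrich or Poly-Enrich, to confirm that the result survives correction for locus length under both the original and combined assignments.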